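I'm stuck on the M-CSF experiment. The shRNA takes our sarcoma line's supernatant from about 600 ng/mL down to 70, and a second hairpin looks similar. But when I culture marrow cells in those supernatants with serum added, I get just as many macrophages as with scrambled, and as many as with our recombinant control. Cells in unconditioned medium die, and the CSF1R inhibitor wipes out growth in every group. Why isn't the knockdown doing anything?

Your knockdown most likely leaves more M-CSF than the cells can use. Marrow cultures are routinely grown in 10 to 25 ng/mL, so 70 and 600 ng/mL should both give a full response, which is why they match your recombinant control.

Titrate the supernatants you already have:

- Run scrambled and both hairpins in threefold dilutions from neat to about 1:729, keeping serum constant.
- Alongside them, run recombinant M-CSF from 0.3 to 100 ng/mL, plus a zero.
- Seed about 50,000 marrow cells per well in 96-well plates, feed on day 3 or 4 at the same dilution, and count macrophages on day 6 or 7.

Expect the knockdown curves to shift about eight- or ninefold. The gap should be clear around 1:30, where you're comparing 20 ng/mL with just over 2. At that dilution, add recombinant M-CSF back to the scrambled level to show rescue.

If the curves still overlap as growth falls off, check for IL-34, the other CSF1R ligand, since your inhibitor blocks the response to both. Neutralising M-CSF in diluted supernatant will tell you whether something else is contributing.

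Should you need an effect in neat medium or coculture, move to a CRISPR knockout, because another hairpin is unlikely to get you low enough.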